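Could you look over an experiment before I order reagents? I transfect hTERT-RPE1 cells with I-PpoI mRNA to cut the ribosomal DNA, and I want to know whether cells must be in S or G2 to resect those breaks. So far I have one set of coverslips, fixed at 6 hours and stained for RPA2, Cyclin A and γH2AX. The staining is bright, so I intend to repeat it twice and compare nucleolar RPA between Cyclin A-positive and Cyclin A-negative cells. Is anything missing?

Change the fixation time before you repeat anything. For the first 2 hours after transfection, substantial nucleolar RPA is almost confined to S/G2 cells. G1 cells start accumulating it at about 4 hours, so by 6 hours the difference you want may have vanished. Two more replicates would carry the same bias.

1. Fix coverslips at 0, 1, 2, 4 and 6 hours after adding mRNA, and base your main comparison on 1–2 hours. If you can manage only one time, take 2 hours, when most nucleoli already have caps.
2. Transfect catalytically inactive I-PpoI in parallel, and use those cells to set your RPA threshold.
3. Check that early γH2AX is comparable in Cyclin A-positive (S/G2) and Cyclin A-negative (mostly G1) cells. Stain for the nuclease too if you can. An uncut cell tells you nothing about resection.
4. Count RPA foci inside nucleoli as well as around their edges. Foci can precede caps, and a cap alone does not show resection.
5. For each group at each time, divide RPA-positive damaged cells by all damaged cells. Plot the two curves together.
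6. Confirm that CtIP depletion or MRE11 inhibition lowers the signal and that RPA2 Ser4/Ser8 phosphorylation accompanies it.

If the curves separate and then converge, report two findings: prompt resection depends on cell cycle stage, and G1 resection emerges after prolonged nuclease exposure. The enzyme may keep recutting repaired sites until even G1 cells resect them. That explanation has not been directly tested, and your curves cannot distinguish it from G1 resection simply being slow.

The evidence for these timings is narrow, so let your own series confirm the window. Late G1 signal may be especially noticeable in untransformed epithelial cells like yours. Keep your existing coverslips, but use them only to say which cells can accumulate RPA by 6 hours.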